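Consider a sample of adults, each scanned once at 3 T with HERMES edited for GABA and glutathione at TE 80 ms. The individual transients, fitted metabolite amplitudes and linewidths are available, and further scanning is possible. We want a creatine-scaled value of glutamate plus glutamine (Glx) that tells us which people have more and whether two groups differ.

HERMES data arise from four interleaved editing conditions. Adding all four gives SUM, while subtracting the two GABA-off conditions from the two GABA-on conditions gives DIFF, which retains co-edited Glx. Both use every transient, so SUM has no advantage in the amount of data. It also retains overlapping signals that may confuse the fitting of weakened long-TE Glx, although that explanation is untested.

As a simple model, write an estimate as Y = a + bG + cL + e, where G is true Glx, L is linewidth and e is error. If these contributions are independent, the between-subject coefficient of variation is

CV = √[b²Var(G) + c²Var(L) + Var(e)] / mean(Y).

Linewidth dependence, fitting error and a low mean can therefore each raise CV with no change in biology. Adult SUM Glx tends to read low, can depend on linewidth, and has a CV roughly one and a half times that of DIFF. Short-TE PRESS usually varies least.

Now multiply Y by a positive constant. The SD and mean grow equally, and nobody changes rank. Because neither SUM nor DIFF reliably ranks people as PRESS does, neither becomes a substitute through rescaling. The procedure follows.

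1. Acquire same-voxel short-TE PRESS as primary. Failing that, prespecify exploratory DIFF, with SUM as a separate sensitivity analysis, and never pool them.
2. While blinded, compute CVs and linewidth correlations by region and scanner, and inspect drift, which alters co-editing.
3. Compare spectral quality between groups, and adjust for linewidth and scanner.
4. For a percentage difference d, 80% power at two-sided α = 0.05 requires 2 × (1.96 + 0.84)² × (CV/d)², or about 16 × (CV/d)², per group, with CV in percent.
5. With paired PRESS, calculate a linewidth-controlled Spearman correlation, regress percentage difference on pair mean to expose proportional bias, and require a consistency intraclass correlation above about 0.75 for substitution.

The algebra does not guarantee this ordering or show which estimate is accurate. Laboratories report mixed results, so verify it through steps 2 and 5.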